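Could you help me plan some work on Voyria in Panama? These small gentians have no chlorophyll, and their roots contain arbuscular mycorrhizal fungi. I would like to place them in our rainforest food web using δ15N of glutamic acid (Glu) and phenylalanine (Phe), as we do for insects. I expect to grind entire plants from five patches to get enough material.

Add reference plants, and change the calculation. In Japan, fully fungus-fed plants, including those with arbuscular partners, carry something like 10‰ of extra δ15N in both Glu and Phe. Your insect equation uses the gap between the two, which loses the shared rise and places such plants among autotrophs. Expect this in Voyria, and test it as follows.

1. Mark a 2 × 2 m plot at every patch and take leaves from several autotrophs inside it.
2. Grind only fungus-free Voyria shoots. Including colonised roots could hide the rise in Phe.
3. Subtract the plot's mean autotroph Glu value from the Voyria Glu value, and repeat for Phe.
4. Judge both differences against the spread among references, alongside bulk δ13C, δ15N and nitrogen concentration.

Clear enrichment in both fits a fungal supply, though it won't identify the compounds transferred. Phe enrichment can be weak, as in Petrosavia, so follow up a Glu-only signal with matched tissues. Describe Voyria in your food web using the two differences.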